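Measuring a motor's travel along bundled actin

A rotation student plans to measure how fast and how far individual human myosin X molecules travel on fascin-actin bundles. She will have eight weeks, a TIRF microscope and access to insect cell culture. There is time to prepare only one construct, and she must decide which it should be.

The customary choice is a zippered truncation, because autoinhibition and a coiled-coil Kd near 0.6 µM seem to preclude runs at nanomolar concentrations. That reasoning discards a protein that works: full-length myosin X moves processively without a zipper or added cargo.

She should co-express it, tagged at the N-terminus with mWasabi, with calmodulin. Immediately before loading, she should dilute a roughly 10 µM stock to 7 nM in buffer containing 0.5 µM calmodulin. At 30 °C and pH 7.0, with 50 mM KCl and 1 mM ATP, bundle runs average about 2 µm. Her one construct should be full-length.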